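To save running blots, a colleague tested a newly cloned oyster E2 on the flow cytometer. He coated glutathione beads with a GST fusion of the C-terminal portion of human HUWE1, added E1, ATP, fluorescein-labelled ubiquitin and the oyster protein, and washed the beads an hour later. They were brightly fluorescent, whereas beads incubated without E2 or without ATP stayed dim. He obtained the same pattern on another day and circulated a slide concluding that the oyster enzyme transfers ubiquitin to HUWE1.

The beads carry truncated HUWE1, and none of them ever met an E2 that was present but unable to react. This kind of construct can build polyubiquitin in the company of an E2 variant with no catalytic cysteine, while remaining quiet without it. The evidence is narrow and the cause unsettled, but a cytometer would be fooled just as a blot would, on any number of days. For now, the slide should say that labelling requires the E2 preparation and that its catalytic role is untested.

The most valuable addition is an oyster E2 with alanine at the active-site cysteine, since a serine there could still take up ubiquitin. He should prepare it by the same procedure and check its folding, for example by circular dichroism.

He also needs one gel. Each form, at 2.5 µM, should spend up to ten minutes at room temperature with 300 nM E1, 20 µM ubiquitin and 5 mM ATP in a magnesium buffer, free of ligase and partners. Only the wild type should gain about 8.5 kDa under nonreducing conditions, and reductant should reverse the shift.

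He can then compare equal concentrations of the two forms on beads, alongside samples missing E1, E2, ligase or ATP. A ubiquitin blot of reduced samples will confirm that the signal represents conjugates. Testing both forms with a suitable RING ligase would add weight, because a RING relies on the E2 to do the chemistry. If the protein belongs to the Ubc13 family, he should run ligase reactions with and without its variant partner. Before accepting any negative, he should look for monoubiquitination and examine the supernatant for free chains, including di-ubiquitin around 17 kDa, which washing would discard.

A wild-type thioester together with dim mutant beads would justify his conclusion. Bright mutant beads would leave it undecided. He should then shorten the incubation, lower the protein concentrations, try full-length HUWE1, or watch purified, charged E2 unload onto the ligase in the absence of E1.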